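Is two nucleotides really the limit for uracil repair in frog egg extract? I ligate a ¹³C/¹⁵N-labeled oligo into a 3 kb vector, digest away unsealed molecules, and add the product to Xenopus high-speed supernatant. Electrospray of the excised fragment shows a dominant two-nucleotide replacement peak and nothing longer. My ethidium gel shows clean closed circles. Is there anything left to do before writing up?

Supercoil half your plasmid with gyrase and repeat the assay beside a mock-treated half. Your ligated circles are relaxed, which largely hides longer patches in this extract. On supercoiled DNA they may make up over half the products, although the evidence is still slim. Use gyrase plus ATP for about three hours at 37°C, then phenol-extract and precipitate both samples. Check them on a chloroquine gel, because your ethidium gel only establishes closure. Report each result with its topology, and test another downstream sequence and 5′ labels before attributing any cutoff to the enzymes.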